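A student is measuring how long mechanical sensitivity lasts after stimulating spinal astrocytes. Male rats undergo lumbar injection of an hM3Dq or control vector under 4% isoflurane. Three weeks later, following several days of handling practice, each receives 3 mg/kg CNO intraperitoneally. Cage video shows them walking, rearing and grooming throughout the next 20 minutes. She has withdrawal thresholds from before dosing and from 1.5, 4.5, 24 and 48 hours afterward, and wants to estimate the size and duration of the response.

**Question 1. Does the isoflurane complicate the interpretation?**

It does not. Trouble arises when anesthesia overlaps the start of astrocyte activation. Low-threshold input during those minutes appears to steer nociceptive synapses toward strengthening, and without it they weaken, so an animal can wake up and show no hypersensitivity. Here the anesthetic was given three weeks before CNO, and the video shows ordinary activity during the relevant period. She can use the data as collected, without adding a group or making a correction.

**Question 2. How should she calculate the response?**

She should first confirm receptor expression in dorsal horn astrocytes, applying exclusion criteria without knowing the behavioral scores. Next, she subtracts each rat's baseline from each of its later thresholds. She then averages these changes within each group and calculates the following at every time point:

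Effect = mean change in hM3Dq rats − mean change in control-vector rats.

Because both groups received CNO, this subtraction accounts for off-target drug effects as well as handling and repeated testing. A negative value indicates hypersensitivity. She should fit a repeated-measures model with the rat as the experimental unit, test the interaction between vector and time, and report confidence intervals adjusted for the four comparisons. The variability she finds can set group sizes for any follow-up.

**Question 3. What should she expect, and what can she conclude?**

She should expect lower mechanical thresholds on the day of dosing, with recovery by roughly 48 hours. The largest negative effect is her observed peak, although the true peak may fall between tests. She can bracket recovery between the last time with a clear deficit and the first time whose interval excludes a meaningful one. If the effect is small despite good expression, she should report it with its uncertainty. Her conclusion applies to acute Gq activation in male rats and may not carry over to females, chronic pain or other ways of stimulating astrocytes.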